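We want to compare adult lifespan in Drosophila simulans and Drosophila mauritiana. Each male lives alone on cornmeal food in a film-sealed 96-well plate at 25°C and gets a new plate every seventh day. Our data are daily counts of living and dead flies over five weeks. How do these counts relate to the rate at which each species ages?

Start from how a death enters the record. Moist food releases vapour, the film traps it, and droplets form and merge. These appear to kill flies accidentally, so approximately:

daily risk = ageing risk(strain, age) + housing risk(strain, age, days since transfer).

Because tolerance varies among strains, the second term need not cancel between identically housed groups. Larger wells address drying, so they leave it in place and may even harm old flies. What you can reduce is days since transfer.

Therefore replace plates every 2–3 days for both species. Use 96-well plates with about 170 µL of food per well, cooled and surface-dry before sealing, and aspirate flies through crosses cut in the film.

The equation also suggests a check. For each day since transfer, divide deaths by flies alive at that day's start. Ageing does not reset with a new plate, so a rate that repeatedly climbs and then drops at replacement implicates housing.

Condensation is the likely cause rather than a proven one, and the guidance comes from melanogaster males. Pilot both species against vials for all five weeks before allowing longer intervals.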